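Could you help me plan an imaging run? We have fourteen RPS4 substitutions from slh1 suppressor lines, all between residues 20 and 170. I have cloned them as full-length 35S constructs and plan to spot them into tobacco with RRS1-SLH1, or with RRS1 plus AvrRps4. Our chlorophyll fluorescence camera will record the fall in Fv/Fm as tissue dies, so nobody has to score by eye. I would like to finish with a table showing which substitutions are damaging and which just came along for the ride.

All fourteen changes lie in the TIR region, yet every spot in your design contains the overexpressed, complete pair. That pair can kill tissue even when TIR signaling is impaired, and both of your triggers share this blind spot. The camera would faithfully record a wild-type response for such alleles. As a very rough guide, allow for missing a third of the damaging ones.

The essential addition is a second construct series. Put each substitution into RPS4 residues 1–250 with C-terminal GFP. The wild-type fragment kills Nicotiana tabacum tissue by itself, so infiltrate these without RRS1 or effector. Reserve two spots per leaf for the wild-type fragment and GFP alone. Image dark-adapted leaves at about three days, compare spots within each leaf, and repeat on independent plants.

Run your two full-length mixtures as planned, making sure that no wild-type RRS1 enters the RRS1-SLH1 mixture, since it suppresses autoactivity. For both series, harvest spare spots before collapse and immunoblot them, because an unstable protein also leaves Fv/Fm high.

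For variants that accumulate normally, fill in your table this way. Reproducibly reduced death in either series means impaired, and reduction in both is the firmest call. If only the fragment fails, enter a TIR signaling defect undetected by the full-length assay. Enter a candidate passenger only when both series behave like wild type.

Experience with this comparison is limited, and fragment-only defects have not been confirmed genetically, so add a known neutral variant if one exists. Then take the discordant lines and candidate passengers to crosses, using an rrs1 knockout and an rrs1 rps4 double knockout. If the RPS4 change causes suppression, the first cross will give stunted offspring that express defense genes, and the second will give healthy ones.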